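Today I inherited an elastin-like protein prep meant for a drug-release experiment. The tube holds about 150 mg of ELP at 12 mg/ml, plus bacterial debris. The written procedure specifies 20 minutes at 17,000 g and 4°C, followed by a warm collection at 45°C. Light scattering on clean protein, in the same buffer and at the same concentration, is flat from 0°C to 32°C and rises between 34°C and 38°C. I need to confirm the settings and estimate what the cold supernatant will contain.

Is there any reason to worry about twenty minutes in the cold? There would be if this ELP began aggregating near the spin temperature. In that case early aggregates can be present in a clear-looking tube, and the amount lost grows with time in the rotor, so a very short spin is worthwhile.

Here nothing happens until the sample is above 32°C, nearly thirty degrees warmer than the spin. The scan matches my buffer and concentration, so I can apply it directly. A few degrees of centrifuge warming would still leave the protein fully dissolved. Cutting the time would save little product and might leave debris behind.

I will follow the procedure as written. That means dissolving the material thoroughly on ice, spinning for the full 20 minutes in a chilled rotor, and transferring the supernatant for collection at 45°C. It should contain close to the whole 150 mg, less ordinary handling losses and liquid trapped in the pellet. I will save a little of each fraction for the routine gel.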